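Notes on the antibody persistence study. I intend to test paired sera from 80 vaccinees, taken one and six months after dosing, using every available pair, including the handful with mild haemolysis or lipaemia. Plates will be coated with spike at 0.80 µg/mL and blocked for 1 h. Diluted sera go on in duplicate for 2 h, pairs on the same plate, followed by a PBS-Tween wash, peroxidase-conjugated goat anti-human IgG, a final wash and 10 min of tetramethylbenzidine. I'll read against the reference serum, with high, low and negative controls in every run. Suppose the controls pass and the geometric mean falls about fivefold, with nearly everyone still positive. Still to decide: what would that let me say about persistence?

Let's trace the colour: it comes from peroxidase retained in the well, which reports bound IgG. Haemoglobin has peroxidase-like activity and lipid scatters light, so could those few sera mislead us? They are diluted, and two washes separate them from the substrate, leaving very little of either. Mild contamination should barely affect binding too. Even if five of our 80 ratios were wrong twofold in the same direction, the geometric mean ratio would shift only about 4%, against a fivefold fall.

What would we see if antibody had vanished? The six-month sera would sit with the negative control, whereas ours remain positive. Sharing a plate and reading against the reference also makes assay drift an implausible cause of the fall, provided we use dilutions within the curve's range.

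We can therefore keep every pair and say that spike-binding IgG persists to six months in nearly all vaccinees, at about one fifth of its one-month level. We should report the paired geometric mean ratio and the proportion still positive. Two time points cannot tell us whether the decline is levelling off, and binding alone does not establish neutralisation or protection.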